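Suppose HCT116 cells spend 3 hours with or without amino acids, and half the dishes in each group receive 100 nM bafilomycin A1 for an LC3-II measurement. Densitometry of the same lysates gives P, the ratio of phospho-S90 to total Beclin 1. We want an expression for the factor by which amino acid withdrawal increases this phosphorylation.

Let fed cells give P = b and starved cells b + s. We seek (b + s)/b.

Bafilomycin adds phosphorylation of its own, d, in fed cells. N-acetylcysteine prevents this, tentatively implicating reactive oxygen species. Calling the drug's contribution during starvation e, the treated lanes yield (b + s + e)/(b + d).

Even when e equals d, nothing cancels, and the ratio shrinks toward one. Nor can we assume that equality and subtract d. Therefore, use **P(starved, no drug)/P(fed, no drug)**. Because d has no established size, measure it from the two fed lanes.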